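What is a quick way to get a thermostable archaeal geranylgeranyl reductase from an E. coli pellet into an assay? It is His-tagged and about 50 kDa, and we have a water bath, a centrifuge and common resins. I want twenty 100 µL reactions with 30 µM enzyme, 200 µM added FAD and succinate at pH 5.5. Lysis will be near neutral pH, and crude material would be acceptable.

People often fear losing the flavin during preparation, but you are supplying it in excess.

The real constraint is that the protein is prepared at one pH and needed at another, so a method must be judged by what stays soluble at the destination. Cooking away host proteins can give a clear extract that later aggregates in acid. Slight unfolding or residual host material might be responsible, but nobody has established which.

Your water bath is thus a risky shortcut. You could pipette a nominal 30 µM, retain only a fraction in succinate, and underestimate activity throughout.

For this reductase, limited experience says that heat-enriched protein mostly precipitates at pH 5.5 and affinity-purified protein does not, so use resin even though crude would do. You need 30 µM × 2 mL × 50 kDa / 1000, or 3 mg, which is about 20 mL of optimized autoinduction culture before spares. Bind the unheated lysate to cobalt resin, wash at neutral pH, and elute at pH 7.4 with 10 mM phosphate, 50 mM NaCl and 25 mM EDTA. Add the acidic buffer only when building the reactions.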